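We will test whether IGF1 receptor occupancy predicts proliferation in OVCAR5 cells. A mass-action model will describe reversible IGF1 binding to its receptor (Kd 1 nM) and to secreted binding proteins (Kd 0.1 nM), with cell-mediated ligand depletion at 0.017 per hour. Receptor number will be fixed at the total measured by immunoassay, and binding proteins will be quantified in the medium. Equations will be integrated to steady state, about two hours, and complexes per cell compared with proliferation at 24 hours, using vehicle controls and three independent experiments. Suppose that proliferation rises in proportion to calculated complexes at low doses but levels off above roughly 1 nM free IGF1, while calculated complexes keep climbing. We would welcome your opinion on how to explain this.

The obvious reading is that the proliferative response saturates before the receptors do. With a Kd of 1 nM, about half the receptors are occupied at 1 nM free IGF1, so complexes can still nearly double after downstream signalling, or the pool of cells able to enter the cycle, has reached its limit.

Receptor degradation could undo this if it made the calculated rise fictitious. To hold real complexes flat, cells would need to lose about a third more of their receptors at 3 nM than at 1 nM, and nearly half at 10 nM, within the two hours modelled. IGF1R generally turns over across many hours, and much of the internalised receptor recycles, so such rapid loss is unlikely. Slower down-regulation could help limit the later response, but it would not invalidate the early complex numbers used as the predictor.

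The first reading holds. Occupancy predicts proliferation through a saturating relationship, with roughly half occupancy sufficient for the maximal response, and the plateau gives no reason to reject the binding model.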